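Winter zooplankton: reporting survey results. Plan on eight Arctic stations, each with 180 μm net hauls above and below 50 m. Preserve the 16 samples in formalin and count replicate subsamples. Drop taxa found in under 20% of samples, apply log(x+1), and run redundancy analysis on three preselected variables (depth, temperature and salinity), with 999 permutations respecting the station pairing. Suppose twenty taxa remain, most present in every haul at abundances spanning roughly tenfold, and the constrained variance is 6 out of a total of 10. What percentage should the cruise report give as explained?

Redundancy analysis regresses each taxon's transformed abundance on the environmental variables, then ordinates the fitted values. The constrained variance is the part those linear fits capture, so dividing it by the total gives the proportion explained.

Straight lines would be a poor description if the survey crossed gradients long enough for taxa to appear, peak and disappear. That kind of turnover leaves a table full of zeros, with few taxa shared between the extremes. Here most of the twenty taxa occur in every haul and vary only about tenfold, a range the log transformation compresses further. This is a short gradient, for which a linear method is well suited.

The cruise report should therefore say that depth, temperature and salinity together explain 60% (6 out of 10) of the variance in log-transformed abundances of the retained taxa. Label this as the unadjusted value. With 16 samples and three predictors, the conventional adjusted figure is 1 − 0.4 × 15/12, or 50%, which can go alongside it with the permutation P value.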